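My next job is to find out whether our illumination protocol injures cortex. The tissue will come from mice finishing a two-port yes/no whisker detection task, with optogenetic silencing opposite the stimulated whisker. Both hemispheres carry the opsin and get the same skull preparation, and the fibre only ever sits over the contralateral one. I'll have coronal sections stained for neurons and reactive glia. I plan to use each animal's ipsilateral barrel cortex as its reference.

An ipsilateral reference in this task makes me pause. It causes trouble when that side is itself silenced and the outcome is the mouse's answer. Ipsilateral silencing raises "yes" reports while contralateral silencing lowers them, so comparing them inflates the deficit. Results aren't uniform across labs, so for that experiment I'd check each side against laser-off trials, including stimulus-free ones, and see whether bilateral silencing cancelled any shift.

But our ipsilateral cortex never sits under the fibre, and I'm measuring stained cells. A tilt in the yes/no decision doesn't enter a cell count. That hemisphere shares the animal, the opsin and the surgery, which makes it a good reference for the effect of illumination. The ordinary paired comparison will serve.

First, I'll locate the illuminated site from the targeting records and mark each brain so that I can tell left from right after cutting.

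Second, I'll choose sections through that site and outline matching regions in the two hemispheres, covering the same layers.

Third, I'll stain both sides together and image them with identical settings, so that processing doesn't create a difference.

Fourth, I'll have the images coded to hide the side. Then I'll measure neuron density and glial staining by the same rules throughout, and note any visible lesion.

Fifth, I'll average across sections within each hemisphere and subtract the reference value from the illuminated value. That gives one difference per mouse for each measure, since sections from one brain aren't independent animals.

Finally, I'll plot those differences and report their mean and confidence interval, which will show how much injury the data can rule out.

This question calls for no extra silencing sessions. I'll keep the ipsilateral cortex as my reference and proceed as planned.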